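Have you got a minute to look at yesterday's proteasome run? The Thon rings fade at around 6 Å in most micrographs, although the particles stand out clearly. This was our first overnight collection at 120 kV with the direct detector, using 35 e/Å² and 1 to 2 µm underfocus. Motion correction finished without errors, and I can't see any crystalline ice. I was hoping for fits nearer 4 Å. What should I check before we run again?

Check ice thickness first, because it costs more signal at 120 kV. Confirm that the CTF job used 120 kV and the right pixel size, then refit using power spectra summed from roughly 4 e/Å² frame groups.

Next, image carbon at the same settings. If its rings reach 3 to 4 Å, choose thinner ice and inspect yesterday's motion trajectories. Large movements call for longer settling, finer fractions or gold grids.

If carbon also fades early, suspect the detector, which locates 120 kV electrons less accurately. Use gains and counting settings made for 120 kV, lower the dose rate and try doubling the magnification. If that changes nothing, redo the alignment, or use 200 kV if available.

For the rerun, keep dose weighting on, since your exposure damages like 60 e/Å² at 300 kV.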